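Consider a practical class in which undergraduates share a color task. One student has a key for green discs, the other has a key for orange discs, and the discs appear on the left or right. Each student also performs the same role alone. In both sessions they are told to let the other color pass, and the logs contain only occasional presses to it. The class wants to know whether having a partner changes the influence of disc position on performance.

The usual analysis compares solo and joint compatibility effects, and it misleads when subjects respond on every solo trial. Animals trained only on two choices may do so, scoring 50% at both compatibility levels until they are taught to withhold. These students, however, were instructed to let one color pass, and they did. No extra training is needed, so test the compatibility-by-condition interaction as usual, using a binomial mixed model for accuracy. Reports of indiscriminate responding vary between laboratories, so check and list each subject's press rates for both colors alongside the result.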